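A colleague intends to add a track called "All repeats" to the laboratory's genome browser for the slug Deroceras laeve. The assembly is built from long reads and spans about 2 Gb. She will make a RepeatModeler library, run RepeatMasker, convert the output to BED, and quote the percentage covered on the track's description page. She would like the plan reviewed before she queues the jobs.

The track needs a second source. In this assembly, those two programs show almost no satellites and leave most tandem repeats unmarked, so over a quarter of the sequence would lack annotation that a dedicated search supplies.

She should replace the interspersed repeats with Ns in a copy, run standalone Tandem Repeats Finder on it, and note the settings. She should then merge all overlapping intervals from both searches and divide their combined length by assembly length. That union should go on the browser as "All repeats", with the added tandem bases listed separately.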